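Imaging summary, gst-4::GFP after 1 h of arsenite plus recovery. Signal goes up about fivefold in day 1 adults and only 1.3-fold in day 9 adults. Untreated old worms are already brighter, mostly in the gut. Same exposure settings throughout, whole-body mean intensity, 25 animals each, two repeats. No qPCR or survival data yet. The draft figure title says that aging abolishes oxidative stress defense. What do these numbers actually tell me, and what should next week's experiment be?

Your numbers show that old worms have a higher baseline signal and a smaller fold induction of one SKN-1 reporter. They don't yet show lost defense, so I'd title the figure "Fold induction of gst-4::GFP by arsenite is reduced in day 9 adults."

First, replot absolute intensities for each repeat and check for saturated pixels. If old worms start at four times the young baseline, for example, their 1.3-fold rise is 30% of the young increase.

There are four plausible contributors:

- Gut autofluorescence rises with age and compresses the ratio. This is my first suspect for the bright baseline, and subtracting the signal from age-matched N2 will correct it.
- The pathway may already be active, or stable GFP may have accumulated. High baseline gst-4 mRNA would indicate the former.
- Induction may really be weaker or slower. A time course separates these, while normal mRNA induction with little new GFP points to translation or the transgene.
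- Old worms pump less and may take up less arsenite. Restored induction at a higher dose would be consistent with that.

Next week, make qPCR the main experiment. Treat day 1 and day 9 adults side by side with buffer, your usual dose and twice that dose. Collect about 100 to 200 worms per sample at the end of exposure and 2 h later, aiming for three independent cohorts. Measure gst-4, gcs-1 and gst-10 against cdc-42 and pmp-3, keeping progeny out of the samples. If old worms are scarce, drop the higher dose first.

Image siblings alongside N2 at your usual recovery time, measuring the head and hypodermis separately from the gut. If you have no aged N2 ready, start them today.

To make a claim about defense, you also need survival. Pilot 5 and 10 mM arsenite with about 60 worms per age and dose. Day 1 adults can induce reporters well yet survive some oxidants worse than older worms. This varies by lab and assay, so add days 3 and 5 to check whether arsenite resistance peaks between your two ages. Weaker mRNA induction together with poorer survival would justify saying that aging impairs the response.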